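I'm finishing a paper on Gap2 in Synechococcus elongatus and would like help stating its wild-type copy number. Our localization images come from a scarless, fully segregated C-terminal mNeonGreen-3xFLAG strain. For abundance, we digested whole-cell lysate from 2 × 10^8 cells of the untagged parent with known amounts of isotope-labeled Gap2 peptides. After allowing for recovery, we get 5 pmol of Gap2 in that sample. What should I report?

A copy number describes the strain in which it was measured. Counts from C-terminal mNeonGreen-3xFLAG strains of S. elongatus can be around half the wild-type value because the fusion itself is scarcer, so such counts are provisionally doubled. Your 5 pmol came from the untagged parent. The fusion supplied only pictures, and the standard conversion applies.

1. Convert the amount to molecules. Multiplying 5 × 10^-12 mol by 6.02 × 10^23 per mol gives about 3 × 10^12.
2. Divide by 2 × 10^8 cells to obtain about 15,000 copies per cell.
3. Check that the peptides are unique to Gap2, agree with one another and fall within the assay's linear range.
4. Estimate uncertainty from independent cultures, including the errors in cell counting and recovery.

Report about 15,000 Gap2 subunits per wild-type cell, along with the growth conditions, and apply no tagging factor. State in the figure legend which strain was imaged and which was quantified.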